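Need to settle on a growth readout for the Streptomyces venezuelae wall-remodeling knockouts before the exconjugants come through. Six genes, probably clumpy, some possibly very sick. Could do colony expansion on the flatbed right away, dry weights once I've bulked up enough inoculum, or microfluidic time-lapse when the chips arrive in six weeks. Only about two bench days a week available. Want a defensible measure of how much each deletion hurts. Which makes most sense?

I'd use colony expansion on the flatbed as the main readout. It fits two bench days, tolerates clumping and needs little inoculum, so even very sick mutants can be measured soon after isolation.

Spot 3 to 5 µl containing about 1,000 viable spores onto evenly poured MYM with trace elements, well spaced, with wild type on every plate. Grow at 30°C in a humid box and scan at 600 dpi on both bench days for two weeks. Use three independent, verified mutants per gene on three plates each. Report the slope of radius against time over the linear range, relative to wild type, since slope is much less sensitive to inoculum and germination delay than final size. If any mutant won't sporulate, start every strain from similarly fragmented mycelium.

Expansion measures spread, so a thin colony can look deceptively healthy. Note density and sporulation, and use dry weights for strains that look sparse or where you need a claim about biomass. Triplicate 50 ml cultures in flasks with springs, collected on preweighed filters, will do. Save microfluidics for the one or two most interesting mutants, where it can distinguish slow tip extension from altered branching or lysis.

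Pilot the scanning with wild type now, and freeze each mutant as soon as you have it, tiny colonies included, because sick strains accumulate suppressors. Wall mutants may also improve within a few passages with nothing showing on sequencing, so count passages and measure from the earliest stocks. To check yours, passage the sick ones and wild type five times, then scan beside those stocks. If they improve, report both, taking the earliest as your best estimate.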